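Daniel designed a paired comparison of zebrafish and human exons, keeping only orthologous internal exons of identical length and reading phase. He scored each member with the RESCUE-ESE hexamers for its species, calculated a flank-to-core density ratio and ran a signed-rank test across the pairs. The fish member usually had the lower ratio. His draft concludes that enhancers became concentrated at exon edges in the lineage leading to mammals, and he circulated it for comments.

Pairing controls for gene and exon length, but the motif list still changes within every pair. That matters because the zebrafish hexamers are predominantly C-rich and A-poor, and they favour amino acids that fish exon edges avoid. Fish and mammalian edges themselves have very similar amino acid trends. The list alone could therefore lower the fish ratios, and dividing by the core cannot cancel a bias that varies with position.

Daniel should examine the lists before rescoring. He should first separate shared from species-specific motifs and compare their base content with coding DNA and verified enhancers, which tend to have much A and little C.

Next he needs boundary trends measured without motifs, preferably from all internal coding exons. After trimming to whole codons and halving each exon, he should regress amino acid frequency on distance across codons 2 to 34 from either end. Treating the twofold and fourfold blocks of arginine, leucine and serine separately gives 23 slopes per end.

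For each list, he should count those groups' codons in every hexamer frame and compute (observed − expected) / standard deviation against random sets drawn at genomic codon frequencies. The rank correlation between these scores and the slopes should be negative. He should also correlate the two species' slopes. When the species agree, an oddly composed list with a positive correlation is the likely culprit.

He can then repeat the paired test with the same motifs on both sides, once with the human list and once with the few dozen shared hexamers, after checking each set's sign. Density remains matches per hexamer window, and the suspect motifs belong in a separate table. Synonymous shuffling is only a conservative extra, since it discards signal carried by amino acid choice.

Neither substitute is established in fish, and the C-rich motifs might include real enhancers. Even so, he should drop the evolutionary claim if it depends on the list.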